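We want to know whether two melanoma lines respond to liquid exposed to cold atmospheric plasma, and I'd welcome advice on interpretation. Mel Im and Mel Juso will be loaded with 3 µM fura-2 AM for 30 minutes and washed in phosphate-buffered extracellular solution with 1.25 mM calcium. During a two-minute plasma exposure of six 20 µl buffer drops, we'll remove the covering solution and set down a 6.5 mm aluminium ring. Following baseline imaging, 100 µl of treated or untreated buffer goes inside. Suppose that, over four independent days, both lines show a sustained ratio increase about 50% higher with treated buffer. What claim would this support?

Draining cells and then pipetting liquid onto them can raise calcium by itself, through shear, rewetting or ATP released from disturbed cells. Some of the signal in both groups may well arise that way. To explain your difference, however, the disturbance would have to be consistently greater with treated buffer. Your controls undergo the same draining, ring placement and 100 µl addition, so that contribution is already in the comparison. Variation in pipetting would add scatter, but is unlikely to favour treated buffer in both lines across four independent days. Mechanical responses also tend to peak early and fade, whereas your difference is sustained. Handling therefore doesn't account for the result.

The cells themselves never meet the discharge, so its light, electric field and gas flow cannot be acting on them directly. The effect must be carried by a change in the liquid that survives transfer. Hydroxyl radicals and similarly short-lived species will be gone by then. Longer-lived products such as hydrogen peroxide and nitrite are reasonable candidates, although this experiment doesn't identify the active component or say whether the calcium comes from outside the cell or from stores.

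For reporting, take each cell's change from its own baseline, average within dishes, and compare treated with untreated buffer for each line, using day as the independent replicate. Keep the 50% figure attached to the fura-2 ratio response, since converting it to a calcium concentration requires calibration and the relationship is not linear.

The result would support the claim that plasma-treated buffer causes a sustained rise in cytoplasmic calcium in both Mel Im and Mel Juso, with a ratio response about 50% greater than that to untreated buffer, and that direct exposure of the cells to plasma is not required.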